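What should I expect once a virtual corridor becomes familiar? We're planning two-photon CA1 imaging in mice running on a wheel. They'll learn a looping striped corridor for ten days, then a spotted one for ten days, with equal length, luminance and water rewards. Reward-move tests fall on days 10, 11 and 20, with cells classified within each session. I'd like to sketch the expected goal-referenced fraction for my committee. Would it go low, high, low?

Best answer. People will warn you about following neurons for so many days, but classifying within sessions makes that unnecessary. Look instead at the assumption behind your last point, that equal exposure puts a learner back in the same state. Exposure removes unfamiliarity, yet whatever was learned the first time round is still there to influence the second.

On day 10 your mice know one corridor, and on day 20 they know two. The final point could therefore stay high, and you might wrongly decide that they still find the spots novel.

On tactile belts, goal referencing can take over in a second environment and remain after matched training, although the evidence is sparse. In virtual reality the rise can be just a few percentage points, with spatial coding preserved. The disagreement between labs is unexplained, so I would tentatively sketch a modest rise with two possible endings, and let your rig decide.

To tell them apart, schedule the last test by laps, since ten days in each corridor may give unequal experience. Allow no preview of the second corridor before the baseline, and start half the mice with spots. Use about 100 laps before and after each half-track reward move. Also run a group that stays in its first corridor and is tested on the same schedule, because the moves themselves may encourage goal coding.

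Plot goal-referenced, space-referenced and intermediate fractions per mouse. Label the falling branch of your sketch as support for novelty, and the branch that stays above both baseline and controls as support for history.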